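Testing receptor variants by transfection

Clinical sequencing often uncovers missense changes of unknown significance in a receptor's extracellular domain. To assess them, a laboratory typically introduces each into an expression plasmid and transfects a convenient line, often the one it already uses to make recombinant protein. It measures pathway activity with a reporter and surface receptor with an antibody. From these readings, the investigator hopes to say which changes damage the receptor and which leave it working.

The choice of cell determines how far a normal result can be trusted. In a production line such as HEK293 EBNA, a variant can reach the surface and signal well despite being inactive in other cells. Unusually effective folding may be responsible, in which case deleting the endogenous receptor would not help. The evidence is slight, assay differences may contribute, and the frequency is unknown. The following procedure lets you check your own variants.

1. **Select two hosts.** Use a disease-relevant cell type and an unrelated non-production line. Every variant that looked normal in production cells needs this retest.
2. **Flag likely folding problems.** Pay particular attention to cysteines, glycosylation sites and buried positions.
3. **Control each host.** Include wild type, empty vector, benign variants, a binding-defective variant and, where possible, a mild folding or glycosylation mutant. A host in which that last control looks healthy cannot support normal calls. The binding control is no substitute, because it fails even in forgiving cells.
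4. **Establish the wild-type response.** Titrate DNA below saturation, serum-starve, and include unstimulated wells. For BMPR2, poor expression may require the short form, which signals without added ligand and cannot assess tail variants.
5. **Measure consistently.** Match constructs, readout and timing, and measure surface expression in every host. After correcting for transfection efficiency, compute (variant − empty vector)/(wild type − empty vector) within each.
6. **Classify.** Derive thresholds from each host's benign and pathogenic controls. Normal function requires a pass in both non-production hosts. Failure in both means damaging, whatever the production line showed. Other outcomes are host-dependent or indeterminate.
7. **Explore disagreements.** Compare glycan maturation and the fraction of total receptor at the surface.

Production lines remain useful for preparing protein and detecting strong binding defects.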